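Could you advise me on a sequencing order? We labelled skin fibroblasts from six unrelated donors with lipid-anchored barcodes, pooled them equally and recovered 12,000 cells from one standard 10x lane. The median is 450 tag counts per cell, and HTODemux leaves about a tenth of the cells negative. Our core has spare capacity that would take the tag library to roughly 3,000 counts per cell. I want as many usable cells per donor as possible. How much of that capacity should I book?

Hold off on booking any. Past an optimal depth, HTODemux increasingly labels single cells as doublets, as does GMM-Demux. You could rescue some negatives and still end up with fewer usable cells. Here is what I would do.

First, look at the tag distributions. Most callers work well from about 100 counts per cell, so at 450 I would consider more reads only if the library is very noisy.

Second, call your existing counts with CellBouncer's demux_tags or deMULTIplex2, which hold up better across depths. This is the change that matters most.

Third, work out how many doublets you should see. A standard chip produces about 0.8% per 1,000 recovered cells, so your total rate D is 9.6%. Tags expose only pairs from different donors, a fraction D × (1 − Σp²), where p is each donor's share. For six equal shares, that is 8%.

Fourth, downsample the tag reads to 0.1%, 1%, 10%, 25% and 50%, three times each. Run HTODemux and the new caller on the same barcodes at every level and at full depth. A doublet fraction that climbs past 8% with depth indicates overcalling. The evidence for this effect is narrow and gives no universal optimum, so you need your own curve.

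Fifth, run several genotype demultiplexers on the expression reads and score each tag caller's precision and recall against their consensus. Newly called doublets containing just one donor's genotype are probably good cells.

Finally, check the replacement for too few doublets and too many unassigned cells. If you try other tools, hashSolo and hashedDrops with a lowered threshold can pass doublets as singlets, while default hashedDrops can leave good cells unassigned. Should you have to keep HTODemux, try thinning the counts or tightening its threshold, then validate again. Repeat these checks if you ever do resequence.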